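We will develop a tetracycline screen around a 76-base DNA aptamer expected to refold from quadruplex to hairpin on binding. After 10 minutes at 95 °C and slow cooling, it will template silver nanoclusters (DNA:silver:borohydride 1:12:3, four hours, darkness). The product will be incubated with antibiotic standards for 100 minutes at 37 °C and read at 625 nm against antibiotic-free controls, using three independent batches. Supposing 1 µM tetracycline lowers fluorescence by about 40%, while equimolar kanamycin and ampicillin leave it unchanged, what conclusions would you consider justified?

Silver binds DNA bases, so growing a cluster could alter the aptamer's fold or hold it rigid. To defeat the screen, however, that would have to prevent a useful response, and a reproducible 40% fall shows that the product remains responsive. Some strands may be locked, but that would mainly limit the available signal range.

Simple optical screening is also an inadequate explanation. At 1 µM, tetracycline has an absorbance of only roughly 0.015 per centimetre in the near ultraviolet and essentially none at 625 nm. Cluster ageing during incubation is covered by the antibiotic-free controls.

Tetracycline could also interact directly with the silver. Unchanged fluorescence with cationic kanamycin and sulfur-containing ampicillin argues against indiscriminate DNA or silver binding, although neither shares tetracycline's chelating ring system. This leaves the mechanism open without undermining the observed detection.

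The justified conclusion is that the clusters reproducibly detect 1 µM tetracycline, about 0.44 µg/mL, in this buffer and distinguish it from equimolar kanamycin and ampicillin. That is a sound basis for developing the screen. The result is consistent with the proposed quadruplex-to-hairpin change, but claiming that mechanism would need structural evidence, such as circular dichroism, and a non-binding mutant that still forms fluorescent clusters. A detection limit, discrimination from oxytetracycline or doxycycline, and performance in real samples remain to be established with a concentration series, related drugs and spiked matrix.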